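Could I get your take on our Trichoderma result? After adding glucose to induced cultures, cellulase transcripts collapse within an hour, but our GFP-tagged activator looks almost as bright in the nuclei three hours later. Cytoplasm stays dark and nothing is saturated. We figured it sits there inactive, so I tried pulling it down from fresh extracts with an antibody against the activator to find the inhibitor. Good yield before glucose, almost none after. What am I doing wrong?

Possibly nothing. My best bet is that the activator is degraded after glucose addition, leaving its protease-resistant GFP glowing in the nucleus. Dark cytoplasm doesn't exclude this, because free GFP appears to cross the nuclear envelope poorly in Trichoderma reesei. Imaging a strain expressing GFP alone helps check that.

The quickest test is to blot cells harvested straight into TCA at 0, 30, 60 and 180 minutes, probing with both anti-GFP and your antibody. Image the same cultures at each point. Load equally, include an untagged strain, and keep free GFP, about 27 kDa, on the membrane. Run the IP input, unbound fraction and pellet alongside.

- If the full-length band gives way to free GFP or other fragments, it is being cleaved or degraded, and there may be no inhibitor to find. Measure abundance from the full-length band, using nuclear fractions for nuclear amounts.
- If it stays intact but remains in the unbound fraction, a partner or modification probably masks the epitope. Switch to GFP nanobody beads, and try phosphatase treatment if your antibody also fails on the blot.
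- If it is intact but in the pellet, it is probably chromatin bound. Extract with Benzonase and magnesium, then try 300 to 400 mM salt.
- If it is intact only in TCA samples, it is degrading during extraction, so work faster and colder with fresh protease inhibitors.

Hold off on mass spectrometry until you know it is intact, since your images only show that GFP persists. Glucose repression through Cre1 could also explain the transcript collapse without anything binding your activator.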